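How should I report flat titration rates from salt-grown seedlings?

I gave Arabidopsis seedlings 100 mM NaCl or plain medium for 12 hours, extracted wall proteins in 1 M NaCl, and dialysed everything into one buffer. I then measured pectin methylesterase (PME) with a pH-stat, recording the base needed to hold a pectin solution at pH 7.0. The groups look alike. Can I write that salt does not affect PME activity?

Best answer: You can write only that extractable activity was unchanged. Salt appears to stimulate PME that is already present rather than increase its amount. Extraction and dialysis gave both samples the same ionic surroundings, so that stimulation would be invisible to your titrator.

Make at least three independent extracts with 500 mM KCl, so the controls never meet the salt being tested. Split each between reaction vessels with and without 100 mM NaCl, and compare rates within each extract. Match the extract buffer volumes, since potassium also affects PME, and subtract a boiled-extract blank for each condition. A faster rate with NaCl shows direct activation. Run a dose series too, because background ions influence the size of the response.

Then check the plants. Make hot-water extracts of alcohol-insoluble residue from treated and untreated seedlings, spot 5 µg total sugar on nitrocellulose, and probe with 2F4 and JIM5 for de-esterified pectin. Stronger signals after salt, alongside direct activation and your unchanged extracts, would support stimulation of existing enzyme, although activation inside the plant remains an inference.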